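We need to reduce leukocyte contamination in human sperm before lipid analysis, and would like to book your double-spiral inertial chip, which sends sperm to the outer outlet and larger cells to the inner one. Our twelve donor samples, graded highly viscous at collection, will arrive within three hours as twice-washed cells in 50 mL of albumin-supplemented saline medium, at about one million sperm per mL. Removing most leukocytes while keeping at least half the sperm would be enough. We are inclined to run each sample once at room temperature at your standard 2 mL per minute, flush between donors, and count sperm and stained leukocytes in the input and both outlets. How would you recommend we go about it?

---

The high viscosity at collection is the first thing to consider, because a spiral sorts cells by balancing inertial lift against drag from its secondary flow, and that balance is tuned for watery fluid. Thick, elastic seminal plasma could shift both streams. However, if each wash leaves even a tenth of the previous liquid, a 3 mL ejaculate contributes about 0.03 mL of plasma to your final 50 mL. At less than a tenth of a percent, the chip is effectively seeing saline with albumin, so the original grading should no longer matter.

Crowding could also blur the separation, but a sperm occupies only a few tens of femtolitres. A million per mL therefore fill a few thousandths of a percent of the volume, far too little for cells to jostle each other out of position. Swimming is similarly minor. Sperm manage tens of micrometres per second, while the flow carries them through in seconds or less and sweeps them sideways much faster than they can swim. Their elongated shape will send some to the inner outlet, but your target of keeping half leaves room for that.

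Then there is the wait before lipid analysis. Each sample takes 25 minutes, so twelve need five hours plus flushing. Albumin can accept cholesterol from sperm membranes, but substantial loss is favoured by capacitating conditions, with bicarbonate at body temperature, and should be much slower at room temperature. Oxidants from leukocytes are also heavily diluted in this volume. Neither gives me a reason to change the schedule, and your counts of the input and both outlets will show recovery and depletion for every donor.

I recommend going ahead as you propose, with one pass per sample at 2 mL per minute at room temperature, flushing between donors and counting all three fractions. I am fairly confident that you will remove most leukocytes while keeping at least half the sperm.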